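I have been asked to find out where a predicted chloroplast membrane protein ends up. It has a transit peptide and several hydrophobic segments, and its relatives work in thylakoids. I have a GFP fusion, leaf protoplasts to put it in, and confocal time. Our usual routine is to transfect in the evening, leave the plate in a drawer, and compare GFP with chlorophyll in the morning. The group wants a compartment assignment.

The drawer could decide my answer. Import continues in darkness, but thylakoid delivery can stall, so even a very hydrophobic protein may sit in the stroma. Insertion probably needs the stronger proton motive force of lit thylakoids, although that is unproven. Above all, I need a plate incubated in light.

I will grow the donors on a reversed cycle of 12 hours light and 12 hours dark. My overnight incubation will then fall in their day, which gives more healthy protoplasts.

I will co-transfect an inner envelope marker, since poor overlap with chlorophyll could mean either stroma or envelope. A soluble stromal marker will go through both treatments too.

After washing, I will divide each sample in W5 solution between two plates and hold them at 22 °C for 12 hours, one under chamber lights and one dark. No best intensity is known, so I will start with the growth light.

Then I will image about 16 cells per condition, unmix GFP from chlorophyll if I can, and calculate Pearson correlations with chlorophyll and the envelope marker. Against chlorophyll, stroma should be near zero and thylakoids around 0.7. An envelope protein should correlate weakly with chlorophyll and strongly with its marker.

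If light moves the fusion onto chlorophyll while the stromal marker stays distinct, I will assign the destination from the lit cells. If the plates agree, either will do. The light requirement is known from just one overexpressed protein and its truncations, so this pairing is my check that it applies.

Should a batch spend the whole night in the drawer, I can try five hours of light, a less well documented rescue. Adding cycloheximide as the lights come on would test whether existing protein moves. In any case, I will report only association until we have biochemical evidence of insertion.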